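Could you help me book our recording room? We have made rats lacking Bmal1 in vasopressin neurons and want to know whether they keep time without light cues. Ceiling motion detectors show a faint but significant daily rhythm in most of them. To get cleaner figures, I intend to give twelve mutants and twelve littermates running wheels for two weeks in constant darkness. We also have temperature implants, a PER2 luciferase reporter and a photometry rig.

Book about four weeks of darkness, and do not count on cleaner figures. Mice with this deletion usually retain a weak home-cage rhythm, but most lose their running rhythm after roughly 10–20 days. A fortnight could end just before the change that matters. Reports differ between laboratories and rats may behave differently, so use this plan to check.

1. Keep a parallel group of each genotype without wheels. Collect motion and temperature from everyone, and compare genotypes only on the same readout over the same days.
2. Run a chi-square periodogram for each rat on equal early and late windows, such as days 1–10 and 19–28. This matters most, because early cycles alone can make a whole record significant.
3. Find any breakdown on the actograms and report the fraction rhythmic in each window, with confidence intervals. Make sure littermates pass in windows this short and mutants still run enough to score.
4. Compare the readouts. If only running deteriorates, suspect a defect in that output. If everything deteriorates, but only in wheel cages, suspect wheel access. If both housing groups deteriorate, suspect time in darkness. It has not been established that wheels cause the loss, even in mice.
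5. Before claiming that the suprachiasmatic nucleus has stopped, examine it directly. In reporter slices, follow shell and core separately, cycle by cycle, since averaging can hide a brief regional change.
6. If slices and behavior disagree, use cell-specific fiber photometry. Subtract a 24-hour moving average, smooth the trace, and place each peak midway between an upward zero crossing and the next downward one. The intervals between peaks are your periods.

When you state whether these rats keep time, name the readout and the days to which the answer applies.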